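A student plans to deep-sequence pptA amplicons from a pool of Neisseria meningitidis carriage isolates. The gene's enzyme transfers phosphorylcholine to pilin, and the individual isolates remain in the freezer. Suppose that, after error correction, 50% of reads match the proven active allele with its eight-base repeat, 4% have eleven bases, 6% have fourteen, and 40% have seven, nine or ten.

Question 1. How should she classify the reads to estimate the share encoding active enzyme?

She should count eight as ON, count seven, nine, ten and eleven as OFF, and hold fourteen as unresolved. Adding up all in-frame reads would give 60%, which is too high, because in meningococci the in-frame eleven-base form adds no detectable phosphorylcholine.

Question 2. How can she classify fourteen?

Its activity has yet to be established, so she must assay it. She should grow a few independent fourteen-base isolates, resequence those cultures, and blot denatured protein beside active and frameshifted controls. Denaturing prevents pilin sugars from weakening the antibody signal. She must also confirm pilin, which can switch off separately. With working controls, consistent signal means ON, consistent absence despite pilin makes those isolates OFF, and mixed results stay unresolved.

Question 3. What can she report meanwhile?

The first thing to try is a range from the ON share to the ON plus unresolved share, here 50% to 56%. If her claim is simply that more than a third of reads encode active enzyme, both ends support it, and she should proceed.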